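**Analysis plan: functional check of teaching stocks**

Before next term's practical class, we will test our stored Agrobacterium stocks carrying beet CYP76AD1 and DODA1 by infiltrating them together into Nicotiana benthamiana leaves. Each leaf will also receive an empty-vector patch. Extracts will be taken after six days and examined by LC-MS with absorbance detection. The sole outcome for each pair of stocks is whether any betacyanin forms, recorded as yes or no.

**Basis for scoring.** In these leaves, the two genes without an added glucosyltransferase give mainly gomphrenin I as their betacyanin. It shares its mass and absorbance maximum with betanin, so a study that names the compound needs retention times against both standards. Our outcome is the presence of any betacyanin, and either isomer counts. Mass and absorbance are therefore sufficient, and no isomer standards will be run.

**Procedure.** For each extract, we will plot the absorbance trace at 538 nm and the extracted ion trace at m/z 551.1. We will look for a peak that is clearly above background in both, confirm that its visible spectrum has a maximum near 538 nm, and compare it with the empty-vector patch from the same leaf. A small peak is acceptable, since this gene pair yields little betacyanin. Yellow betaxanthins alone will not count.

**Decision.** Stocks giving such a peak, absent from the matched control, will be recorded as "betacyanin formed" and released for the class. The others will be regrown and tested again.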